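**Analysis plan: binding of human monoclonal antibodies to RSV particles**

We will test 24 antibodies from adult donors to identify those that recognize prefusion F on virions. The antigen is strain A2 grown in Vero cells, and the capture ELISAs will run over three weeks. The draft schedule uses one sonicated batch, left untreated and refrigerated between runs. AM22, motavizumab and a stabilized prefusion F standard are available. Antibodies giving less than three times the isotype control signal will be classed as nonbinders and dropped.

The antigen schedule must change before any antibody is classified. Untreated F refolds irreversibly, so sonicated A2 may start with little prefusion F and will have almost none after about three days at 4 °C. The draft would discard the very antibodies we want. We will instead harvest gently and fix at once, because fixation cannot reverse refolding.

**Measurement.** Samples and standard will be titrated in a sandwich ELISA whose capture antibody blocks neither detector. At an absorbance in each detector's linear range, concentration equals the standard concentration at that absorbance multiplied by the sample's dilution factor at that absorbance. The relative prefusion level is the AM22 concentration divided by the motavizumab concentration, which represents total F.

**Harvest.** We will select the harvest time by this ratio, starting around 60 hours after infection. Cultures will be scraped and clarified cold without sonication, then measured immediately. Unfixed virus will be used only that day.

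**Fixation.** Fresh aliquots will receive 0, 0.005, 0.016, 0.05, 0.1, 0.18 or 0.3% formaldehyde, expressed as formaldehyde rather than formalin, for 12–24 hours at room temperature. Too little permits decay, while too much destroys binding by both detectors. We will take the middle of the range that retains both a high ratio and total F, probably near 0.05%. Evidence for this window is thin, so we will replicate the series.

**Storage.** Fixed antigen will be dialyzed into buffer containing 550 mM sodium chloride, since low ionic strength may promote refolding, and stored in aliquots at −80 °C. Inactivation will be verified separately, because the ratio says nothing about infectivity.

**Interpretation.** Fresh, aged and fixed aliquots will be compared across the three weeks. Weak AM22 binding with retained motavizumab binding will indicate conformational loss, provided AM22 detects the standard. Loss of both will prompt checks for overfixation, lost antigen or failed capture. Nonbinders will be called only on plates where the antigen retains both signals.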